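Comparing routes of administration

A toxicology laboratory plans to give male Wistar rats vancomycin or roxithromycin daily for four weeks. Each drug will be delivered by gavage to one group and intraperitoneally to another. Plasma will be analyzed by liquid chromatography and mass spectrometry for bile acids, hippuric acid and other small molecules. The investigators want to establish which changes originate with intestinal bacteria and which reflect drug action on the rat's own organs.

The customary analysis subtracts the injected response from the oral response and calls the remainder microbial. This assumes that injection spares the gut, which it may not. Roxithromycin is known to enter the intestine, and even poorly absorbed, renally cleared vancomycin can produce an oral-like profile when injected repeatedly. Subtraction may therefore erase part of the effect being sought.

Expect secondary bile acids to decline with both drugs by both routes, usually less after injection. Hippuric acid also declines by either route. A rise in taurine-conjugated primary bile acids indicates gut exposure more selectively. Expect it with oral dosing and injected roxithromycin, but do not take its absence with injected vancomycin as proof of undisturbed bacteria.

Test each injected arm as follows.

1. Include untreated animals and a vehicle group for each route. Sample on days 7, 14 and 28 with consistent fasting and timing. Size groups from pilot variance, since cholic acid can vary a thousandfold among controls.
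2. Measure fecal drug and community composition in injected as well as oral groups. Metabolites can move even when composition barely changes.
3. Express each result as log10(value / median of concurrent untreated controls). Fit treatment and day as fixed effects and animal as a random effect, then contrast each arm with its vehicle.
4. Cluster the contrast t-values of responsive metabolites by Ward's method. This guides the central decision: if an injected arm joins the oral arms and several secondary bile acids fall repeatedly, do not subtract it as a systemic baseline.
5. Examine kidney injury markers before interpreting hippuric acid. Its formation requires host glycine conjugation, and vancomycin can damage the kidney.

The evidence for these expectations is limited and comes from male rats. Biliary delivery of vancomycin remains a hypothesis, which makes the fecal measurements especially valuable.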